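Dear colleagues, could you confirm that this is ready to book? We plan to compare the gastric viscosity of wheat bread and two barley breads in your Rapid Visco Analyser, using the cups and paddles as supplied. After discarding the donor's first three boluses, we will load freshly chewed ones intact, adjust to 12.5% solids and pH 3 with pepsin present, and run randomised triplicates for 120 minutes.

It needs one change. Your sample begins as a lump in a runny liquid, and everything it can touch is either smooth or rotating. Under those conditions a lump tends to be towed about instead of dispersed, probably for lack of a stationary edge.

Here the paddle may tow the bread bolus round the supplied cup, postponing its breakup while the instrument reports something unrepresentative of the digest. We can't say whether the values would be high or low, so a difference credited to barley might partly be a difference in mixing.

Please keep the supplied paddles, but let us fit each cup with three vertical plastic baffles, measuring 1 × 1 × 50 mm and spaced 120° apart. The narrowest gap will fall from 1.9 mm to about 1 mm, so report the viscosities as comparative. Book one extra run for us to verify free rotation, secure attachment in warm acid, and the absence of a riding lump. We will send you unsmoothed, second-by-second data. Take viscosity from the baseline, and note separately when the spikes end, because they probably mark trapped fragments and indicate qualitatively how fast each bread falls apart.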